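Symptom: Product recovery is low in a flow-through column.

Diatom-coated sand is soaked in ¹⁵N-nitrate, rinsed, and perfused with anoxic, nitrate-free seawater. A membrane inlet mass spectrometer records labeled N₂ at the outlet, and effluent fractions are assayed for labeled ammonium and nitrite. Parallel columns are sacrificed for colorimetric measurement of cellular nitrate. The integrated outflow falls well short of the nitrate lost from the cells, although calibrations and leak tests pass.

Likely cause: The diatoms already held nitrate when the tracer arrived. Colorimetry registers consumption of old and new nitrate alike, but the outlet assays follow only the label. This can make yields look two or three times too small on a perfectly sound instrument.

Test: Sacrifice three or more rinsed columns as perfusion begins. Release cellular nitrate by freeze-thaw cycling, subtract the porewater contribution, and determine both ¹⁵N-nitrate and total nitrate. The first divided by the second is f.

Remedy: Integrate the excess ¹⁵N in each product, including any retained in the column. Count gas as excess ²⁹N₂ plus twice excess ³⁰N₂. Divide each amount by f, then by the total cellular nitrate lost, and propagate the uncertainty. Add these yields together before blaming the tubing or an unmeasured pathway.

Verification: Products should emerge as the store shrinks, and their sum should not significantly exceed 100%. Nitrate contaminating the feed could shift f, in which case you need to measure it throughout the run. Each new batch of sand needs its own value.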